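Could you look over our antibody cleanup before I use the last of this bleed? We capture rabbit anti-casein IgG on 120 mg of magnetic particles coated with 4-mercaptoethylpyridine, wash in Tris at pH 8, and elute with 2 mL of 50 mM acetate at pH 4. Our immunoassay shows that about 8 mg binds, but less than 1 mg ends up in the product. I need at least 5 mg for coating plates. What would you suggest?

Most people would reach for a lower pH, but with crowded particles, acetate strength and volume can count for more. Switch to 0.5 M acetate (0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4). Use 6 mL, bringing the particles to 20 mg/mL, and mix for ten minutes. That should free roughly three quarters of your antibody, whereas 2 mL of the same buffer would free only about half. Expect more contaminating protein. Because this does not work equally well everywhere, first try a small portion, measuring IgG by immunoassay and albumin by SDS-PAGE.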